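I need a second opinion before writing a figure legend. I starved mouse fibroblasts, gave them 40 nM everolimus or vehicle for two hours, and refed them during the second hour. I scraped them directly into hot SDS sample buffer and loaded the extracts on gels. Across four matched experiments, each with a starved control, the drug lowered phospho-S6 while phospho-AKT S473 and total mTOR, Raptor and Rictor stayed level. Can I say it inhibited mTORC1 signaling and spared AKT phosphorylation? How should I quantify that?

The standard reading takes lower phospho-S6 with steady phospho-AKT as selective inhibition of mTORC1 signaling. Its weakness appears when it is stretched to predict what will co-precipitate with mTOR, since brief everolimus treatment can reduce Rictor recovery despite preserved phospho-AKT. You loaded whole extracts made in hot SDS. None of your bands depends on a complex surviving extraction, and your claim concerns signaling, so the standard reading is right.

Quantify the blots in the ordinary way.

1. Choose exposures within the linear range, and subtract local background consistently from every band.
2. Divide phospho-S6 by total S6, and phospho-AKT S473 by total AKT, for each sample.
3. Normalize total mTOR, Raptor and Rictor to a total protein stain. These bands measure abundance, and steady levels after two hours are unsurprising.
4. Within each experiment, divide the drug value by the refed vehicle value. Show the starved sample too, so readers can see the response to serum.
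5. Plot all four biological replicates. Calculate the mean log ratio and its confidence interval, then convert back to fold change. The interval for AKT shows how large a decrease your data can exclude, which a nonsignificant test alone would not.
6. State the dose, exposure and harvest time. Your result applies to one hour after refeeding and does not describe the early AKT peak or prolonged treatment.

Provided the intervals support it, your legend can read: "Two hours of everolimus suppressed mTORC1 signaling, assessed by S6 phosphorylation, without detectably changing AKT S473 phosphorylation or the abundance of mTOR, Raptor or Rictor."

You need no pulldown or additional inhibitor to support that sentence. Go ahead with the data you have.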